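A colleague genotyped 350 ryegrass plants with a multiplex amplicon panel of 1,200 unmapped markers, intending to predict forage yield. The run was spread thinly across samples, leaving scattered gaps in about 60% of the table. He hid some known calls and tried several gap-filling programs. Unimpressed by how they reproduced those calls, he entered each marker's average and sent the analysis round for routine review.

Poor recovery does not justify settling for averages. Yield prediction combines weak evidence across markers, so an imputer with median per-marker R² near zero may still help. Its advantage tends to be largest under heavy missingness, just where recovery is worst. Impute all plants together by iterative random forest regression, without yields or rounding. Then fit GBLUP to that table and the mean-filled table on identical, repeated folds. Keep whichever better predicts held-out yield, checking within subpopulations too. The evidence comes from cereals, so this comparison must establish any benefit in ryegrass.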